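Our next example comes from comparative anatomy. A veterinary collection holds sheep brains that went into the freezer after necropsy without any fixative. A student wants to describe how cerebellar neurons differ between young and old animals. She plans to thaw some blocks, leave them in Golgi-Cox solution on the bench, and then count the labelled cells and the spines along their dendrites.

A quick reading of those slides could attribute bare dendrites to the sheep when the damage happened in the jar. Thawed, unfixed brain breaks down under its own enzymes, and at bench temperature this probably outruns the incoming stain.

She should therefore stain near 0 °C. She chills a mixture of mercuric chloride, potassium dichromate and potassium chromate, each at 1%, and adds barely thawed slices 3 mm thick. The closed jar sits in ice water, in the dark, for 30 days, with the ice topped up. Fresh cold solution goes in on days 1, 8, 15, 22 and 28. Three days in 30% sucrose then prepare the slices for cryosectioning.

The long wait matters because fine branches fill slowly in the cold, and the farthest tips may still be missed.

In frozen human cerebellum, cooling can reveal several times as many neurons. That evidence is limited, and applying it to sheep is an inference. She should first compare cold and bench-stained neighbouring pieces from one animal, scoring cells, spines and branching at equal depth.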